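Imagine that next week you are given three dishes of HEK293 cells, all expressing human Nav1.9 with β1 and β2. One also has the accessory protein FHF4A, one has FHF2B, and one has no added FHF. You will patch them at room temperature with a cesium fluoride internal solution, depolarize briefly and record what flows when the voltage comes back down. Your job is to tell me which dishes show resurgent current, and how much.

Your instinct will be to skip the tail and take the biggest inward current that remains. Do that, and you may tell me that all three dishes show resurgence. In these cells, Nav1.9 produces a slow current that lasts at least a second, with or without an FHF. Resurgence is a separate, much faster event, and of your three dishes only the one with FHF4A will give it. At −70 mV, expect it to peak in about 2 ms and fade with a time constant near 8 ms.

What is the slow one? It is probably window current, with channels recovering and reopening where activation and availability overlap. Its voltage dependence fits that idea, although a distinct persistent gating mode could also explain it. You make the same measurement either way.

Hold at −120 mV, go to +30 mV for 20 ms, and come back for one second to voltages from +10 to −100 mV. Record the transient current at −30 mV too. Estimate linear leak where the channels are closed, and take it off.

Now comes the important part. Normalize the traces and lay them over one another. Look for the early hump missing from both controls, which is biggest near −85 mV. If you want a positive control, put 1 mM F2A or F4A, the N-terminal FHF peptides, in the pipette. Navβ4 peptide at 200 µM won't do it.

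Place one cursor at 4 ms to clear the tail, and the other before the slow current develops. That start is serviceable, though it can miss the true peak and hasn't been shown to beat other choices. Divide the largest inward current between the cursors by your peak transient.

Please don't subtract the slow current. It develops after the hump, so you would shrink your answer. Read it after 990 ms, and bring me two separate numbers.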